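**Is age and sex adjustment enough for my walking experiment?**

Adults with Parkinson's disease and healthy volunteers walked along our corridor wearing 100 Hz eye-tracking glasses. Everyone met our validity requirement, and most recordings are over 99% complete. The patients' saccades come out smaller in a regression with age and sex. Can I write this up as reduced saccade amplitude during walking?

**Best answer:** That claim could credit the disease with the glasses' errors. Tiny gaps clip saccades, so unequal loss matters even at 99% completeness. Compare loss between groups, then fit `amplitude ~ group + age + sex + percent_invalid`, using one mean per walker and keeping loss continuous. Do so even if symptoms jostle the glasses, since that is still measurement error. Report both models with confidence intervals, and check that the groups overlap in loss. If the effect fades, it may be real, but you cannot distinguish it from tracking quality.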